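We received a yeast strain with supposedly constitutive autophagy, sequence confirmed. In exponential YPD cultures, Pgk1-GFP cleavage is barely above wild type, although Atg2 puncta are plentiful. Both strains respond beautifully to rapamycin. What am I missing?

Most likely you are missing dilution by growth. Free GFP has to accumulate to be seen, and cells doubling every 90 minutes keep diluting it while making fresh Pgk1-GFP. Delivering 1% of the cytosol per hour would give only about 2% free GFP at steady state. Rapamycin both slows growth and increases delivery.

The strain may also make small autophagosomes that carry little cytosol, since Atg8 levels influence their size and stay low while TORC1 is active. Alternatively, the puncta may be stalled, because Atg2 recruitment shows initiation but not completion. The rapamycin response shows that the machinery and reporter work, but doesn't prove completion in YPD.

The quickest distinction is GFP-Atg8 cleavage and imaging in YPD, alongside wild type and an atg1Δ derivative. More vacuolar GFP means autophagosomes are arriving. Long-lived puncta without extra delivery suggest stalling.

To test dilution, arrest division with 200 mM hydroxyurea for four and eight hours, ideally in synthetic medium too. Use Pho8Δ60 for a more quantitative bulk readout, as the benefit is less certain with Pgk1-GFP. Constitutive autophagy should raise mutant activity while wild type stays flat. Check by Sch9 phosphorylation that TORC1 remains active. Avoid stopping growth with cycloheximide, which itself suppresses autophagy.

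If activity stays low, test whether extra Atg8 raises it. If it remains unclear, electron microscopy in a pep4Δ background gives autophagic body number and size. Ask the donors which medium, OD and assay they used, too, as their evidence may have been GFP-Atg8 alone.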